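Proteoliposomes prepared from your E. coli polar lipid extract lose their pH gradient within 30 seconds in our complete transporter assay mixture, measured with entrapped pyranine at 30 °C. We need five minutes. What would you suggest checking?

The first thing to check is whether something in the assay mixture is carrying protons across the membrane. Compare proteoliposomes with protein-free liposomes, each in plain buffer and in the complete mixture, at 30 °C and matched osmolarity.

- If both fail only in the mixture, omit components one at a time. Acetate, ammonium, bicarbonate, Tris and imidazole are common culprits, as are solvents and detergent from stocks. Use MOPS, HEPES or phosphate with gluconate or sulfate salts.
- If only proteoliposomes fail, and only in the mixture, you may be seeing proton-coupled transport. Omit substrate or add an inhibitor to confirm, then load less protein.
- If proteoliposomes also fail in plain buffer, suspect residual detergent or excess protein. Add two more changes of fresh Bio-Beads and try 100:1 to 200:1 lipid to protein by weight.
- If everything fails, try a fresh vial of lipid without detergent, and send us the lot number and traces if the leak persists.

Raising the internal buffer to 50 to 100 mM slows the decay, and a 3:1 blend of extract with egg PC or DOPC often seals better. Leave out valinomycin unless you need it, since it removes the voltage that limits proton leakage.

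Before remaking anything, add the impermeant quencher DPX. A sharp fluorescence drop reveals external pyranine, which can mimic gradient loss and is removed by gel filtration.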